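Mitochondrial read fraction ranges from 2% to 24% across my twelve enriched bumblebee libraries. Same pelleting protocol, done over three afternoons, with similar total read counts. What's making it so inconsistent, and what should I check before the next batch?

Variable nuclear carryover is likeliest, since a trace of the clearing pellet can swamp the mtDNA. Check these in order:

1. Plot fraction against afternoon and tube order. Worse late tubes suggest pellets loosening, while day effects suggest homogenization or temperature. Use small, cold batches and fixed strokes, clear twice and pipette off immediately.
2. Compare tissue, age and storage. Freezing damages mitochondria and newly emerged bees have less developed muscle, so standardize on fresh, mature flight muscle.
3. Classify the other reads. Bee nuclear reads support carryover, while microbes call for cleaner dissection. If species differ, remap to their own assemblies.

Before making more libraries, screen extracts by mitochondrial versus nuclear qPCR against your best and worst samples. If fresh preps still vary, add DNase before lysis. Nuclear DNA can survive slow clearing, so an extra spin near 6,000 × g (tuned for bees by qPCR) may also help, with mitochondria collected from its supernatant at 13,000 × g. Your 2% library may already suffice, as 150,000 pairs of 150-base reads gives about 50×.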